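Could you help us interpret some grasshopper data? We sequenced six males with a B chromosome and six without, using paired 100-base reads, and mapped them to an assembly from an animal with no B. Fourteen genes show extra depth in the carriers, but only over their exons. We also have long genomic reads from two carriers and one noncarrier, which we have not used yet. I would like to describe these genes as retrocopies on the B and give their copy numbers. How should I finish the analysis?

Short reads add depth only where they resemble the reference closely enough to align. A complete gene on the B, with conserved exons and strongly diverged introns, can therefore give the same profile as an intronless retrocopy. Even sharp edges cannot separate the two, because conservation can change abruptly near splice sites. Your long reads matter most here.

1. Divide each male's depth by his genome-wide mean, and calculate the carrier-to-noncarrier ratio R separately for exons and introns. For a single-copy diploid locus, extra copies number about 2R − 2. Use the exon ratio, and check that poor noncarrier coverage is not inflating it.

2. Map the long reads with a genomic aligner and compare the carriers with the noncarrier. Raised depth across exons and introns, with many more variants in the introns, indicates a complete duplicate. That suggests an older copy whose exons experienced purifying selection, although it does not demonstrate function.

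3. Realign candidate long reads, including clipped and unmapped ones, with a splice-aware tool such as GMAP. Genomic reads joining exons directly support a retrocopy. Standard NGM-LR or BLASR settings can miss these, so flat long-read depth does not exclude one. Keep this pass separate, since it can leave most ordinary genomic reads unmapped.

4. In the males with only short reads, look for carrier-specific exon-exon junctions. Assemble the clipped ends and unmapped mates of exonic reads to see whether they enter the next exon or a divergent intron. Clipping alone fits both. These checks rest on reasoning, so compare them with your long-read calls.

5. Confirm that each structure explains all the alignments and recurs across carriers.

Both errors are known from examples in one group of fishes, and their frequency is unmeasured. Wherever structural evidence is missing, report amplified exons consistent with either retrocopies or complete copies with divergent introns.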